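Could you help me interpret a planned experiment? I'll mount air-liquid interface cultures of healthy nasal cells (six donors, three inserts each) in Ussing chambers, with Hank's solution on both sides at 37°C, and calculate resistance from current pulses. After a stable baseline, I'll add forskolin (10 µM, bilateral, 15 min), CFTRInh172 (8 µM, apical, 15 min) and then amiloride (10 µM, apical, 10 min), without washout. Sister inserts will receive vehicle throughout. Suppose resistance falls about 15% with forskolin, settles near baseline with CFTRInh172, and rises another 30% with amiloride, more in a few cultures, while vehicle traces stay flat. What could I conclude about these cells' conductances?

I start from what the Ussing method needs. It was developed on frog skin, a tight, polarized sheet in which channel activity measurably changes total resistance. Well-differentiated nasal cultures share those properties. Junctional or edge leak could dilute the responses, but a steady leak cannot create them, and flat vehicle traces argue against drift.

Since parallel conductances add, I'll convert the resistances. Taking baseline conductance as 1, forskolin raises it to about 1.18, CFTRInh172 returns it to 1, and amiloride lowers it to about 0.77.

Could adding amiloride last manufacture the unusually large rises? Closing CFTR removes a parallel pathway, which magnifies the effect of closing ENaC. But resistance is already back near baseline when amiloride arrives, so there is little magnification relative to the starting state. A delayed effect of the earlier drugs would have to appear after the trace had settled and coincide with amiloride addition, which seems unlikely. More ENaC activity or tighter junctions explain the large responders more simply: blocking half the total conductance doubles resistance.

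I would conclude that these cells have a cAMP-activated, inhibitor-sensitive conductance consistent with CFTR, worth about 18% of baseline conductance, and an amiloride-sensitive conductance consistent with ENaC, worth about 23% and more in some cultures. These are changes across the whole epithelium under this drug sequence, so they need not equal apical channel conductances in untreated cells. The remainder includes the paracellular pathway and any unblocked cellular routes.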